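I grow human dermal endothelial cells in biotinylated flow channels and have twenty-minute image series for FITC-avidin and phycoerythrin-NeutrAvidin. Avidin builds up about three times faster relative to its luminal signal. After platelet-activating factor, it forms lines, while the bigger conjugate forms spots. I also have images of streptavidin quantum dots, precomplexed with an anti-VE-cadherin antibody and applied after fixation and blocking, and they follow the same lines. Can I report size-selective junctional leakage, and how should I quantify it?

The dots went on after fixation, so they are simply your junction stain, and the usual size interpretation applies. Trouble arises when coated dots are perfused as tracers over living endothelium, where they appear to cross cell bodies and can outpace smaller proteins. Your transport data come from two proteins that both deposit at junctions, so you can compare them directly.

1. Confirm from cell-free channels that each protein's signal is linear with concentration and that your deposits are well below the coating's capacity.

2. Check that the runs were matched. Suitable conditions are about 0.1 µM tracer in 1% albumin, with an image every two minutes after a short flush.

3. Subtract background and obtain the captured intensity I and luminal intensity I₀ for each protein. They must represent tracer amounts in the same channel segment.

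4. Fit I against time, treating the periods before and after stimulation separately. The substrate keeps what it catches, so the slope gives the flux.

5. Convert each slope with P = (dI/dt)(V/A)/I₀. For a channel of width a and height b, V/A = ab/[2(a+b)]. Centimeters and seconds give P in cm/s.

6. Calculate the ratio of the two permeabilities for each independent culture. Free diffusion alone would favor avidin by somewhat less than twofold if both proteins were compact spheres, so a consistent threefold difference supports additional sieving. Measured hydrodynamic sizes will sharpen that comparison.

7. Overlay the protein deposits on the VE-cadherin image. Score how much border length carries avidin and how many of the large protein's spots sit where three cells meet.

If the ratio holds and the spots fall at those corners, report size-selective junctional passage. State that the locations were mapped after stimulation, since resting protein deposits are usually faint.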